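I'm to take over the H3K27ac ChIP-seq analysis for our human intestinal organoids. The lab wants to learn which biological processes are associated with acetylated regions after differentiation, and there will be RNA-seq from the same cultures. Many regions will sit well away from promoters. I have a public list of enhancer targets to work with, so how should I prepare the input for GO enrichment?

I'm tempted to keep only linked regions. But for transcription factors in human cell lines, maps significantly improve on nearest-gene enrichment only when unlinked peaks fall back to their nearest gene. I'll start there, with links first and enhancers unpadded.

Whether histone marks behave likewise is an open question. On a few peak sets, I'll score links alone, links plus fallback, links plus shuffled fallback, and nearest-gene assignment against our RNA-seq. If shuffling ties, I'll distrust the extra terms. If links alone tie, I can drop unlinked regions. I'll keep the fallback if it wins.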